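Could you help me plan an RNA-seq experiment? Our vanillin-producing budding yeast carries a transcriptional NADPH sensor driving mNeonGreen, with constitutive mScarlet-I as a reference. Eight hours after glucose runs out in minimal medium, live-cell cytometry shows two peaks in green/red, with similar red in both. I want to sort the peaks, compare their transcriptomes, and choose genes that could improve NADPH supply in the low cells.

First establish that these cells differ in NADPH. Glucose exhaustion can leave a subset strongly acidic, which dims mNeonGreen but largely spares mScarlet-I, despite their similar listed pKa values. Your peaks could have identical promoter activity, and sequencing them could yield convincing but irrelevant targets.

1. Make mScarlet-I the sensor's output and confirm its response to a known stimulus.
2. Score unbudded singlets as red height divided by forward-scatter height (FSC-H). A green denominator would inflate the acidic cells' scores.
3. Let constitutive strains for each protein exhaust their glucose too. Require red to correlate with FSC-H and red/FSC-H to remain unimodal. If constitutive green splits, your original peaks are not evidence about NADPH.
4. Coexpress pHluorin2 with the red sensor, omitting mNeonGreen. Four and eight hours after exhaustion, fit a two-component Gaussian mixture to violet-excited/blue-excited green emission. The lower component is acidic.
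5. Compare red/FSC-H between components. Pursue NADPH targets only if a difference remains, and sort on that new readout. Expect some transcript differences to reflect the acidic cells' poorer growth.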